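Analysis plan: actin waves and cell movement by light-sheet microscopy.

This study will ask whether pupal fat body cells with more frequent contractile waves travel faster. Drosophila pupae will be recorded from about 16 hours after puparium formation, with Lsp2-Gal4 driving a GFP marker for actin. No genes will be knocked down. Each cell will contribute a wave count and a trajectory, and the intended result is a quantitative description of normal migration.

The customary approach is to adopt a previously used reporter and approve it if the images look normal. That would admit GMA-GFP, which changes these cells' speed without the bundling and stabilized meshwork that accompany slowing by Utrophin-GFP. We could then mistake perturbed migration for normal migration on any microscope. We will therefore use LifeAct-GFP, whose effect on speed in this system is not significant.

Because that does not establish inertness, a calibration will precede the main analysis. Pupae expressing nuclear mCherry, with or without LifeAct-GFP, will be filmed for three hours, initially 20 per genotype, with identical driver, region and sampling. Curated nuclear tracks from Z projections must last at least 90 minutes. Speed will be path length per unit time, averaged by pupa. We will report the ratio of reporter to control speed, minus one, with a pupa-level confidence interval.

Waves will be related to speed only if this bias is acceptably small and confocal recordings show rear-peaking waves and a mobile, incomplete cortical meshwork. Without calibration, values will be reported as speeds of LifeAct-GFP-expressing cells.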